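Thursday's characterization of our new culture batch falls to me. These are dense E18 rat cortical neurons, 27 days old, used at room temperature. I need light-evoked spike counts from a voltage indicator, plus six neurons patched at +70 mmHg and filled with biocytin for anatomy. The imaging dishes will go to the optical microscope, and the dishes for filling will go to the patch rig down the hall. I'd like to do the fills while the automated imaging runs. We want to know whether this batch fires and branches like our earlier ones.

Seals and spike counts will be happening within minutes of each other, so I should think about whether one can affect the other. It does when they share a patch of culture. In dense rat cortical networks, a pressurized approach and indentation start a calcium plateau that spreads over hundreds of micrometers, mainly through gap junctions. About a third of the neighbors become briefly more excitable, and measuring their evoked firing calls for a 10-minute wait after the seal.

My spike counts, though, come from dishes that never meet a pipette. They share no cells or bath with the ones down the hall. Neither the calcium nor the depolarization that accompanies it has any route to them, so it doesn't matter which of the two raises excitability. From the patched dishes I want only branching patterns, and I won't measure threshold or firing there. The ordinary schedule is right.

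1. I'll set an imaging dish on the optical microscope and select fields by our usual rule, so that sampling matches the earlier batches.
2. I'll load the same light intensities and frame rate as before and start the automated run, since the counts are comparable only under matching stimulation.
3. While it runs, I'll take an anatomy dish to the patch rig, approach at +70 mmHg, indent, release pressure and seal with weak suction.
4. I'll break in, allow the normal filling time and withdraw slowly to keep the soma intact, repeating until I have six good fills.
5. I'll fix and stain those dishes, then trace the dendrites.
6. I'll count spikes per light pulse from all the imaging runs that pass our standard quality criteria, and compare counts and branching with the previous batches.

I'm booking both instruments for the same Thursday slot and letting the imaging run straight through while I patch.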